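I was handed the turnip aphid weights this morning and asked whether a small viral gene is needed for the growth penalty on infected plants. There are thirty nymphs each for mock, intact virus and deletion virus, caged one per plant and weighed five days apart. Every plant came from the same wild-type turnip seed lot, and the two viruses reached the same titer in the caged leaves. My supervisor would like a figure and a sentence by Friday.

Is there anything here that weighing cannot answer? The troublesome case is a deletion virus that accumulates so badly that someone props it up with a silencing-deficient host. That host can change why aphids do poorly, say from deterrence to toxicity, while their weights look the same. I would then need feeding recordings and recovery on healthy plants to learn which treatment resembled normal infection.

These turnips are all wild type, though, and the titers already agree. No substitute host needs validating, and the question concerns growth itself. The ordinary comparison will do.

For each nymph I'll calculate (ln final weight − ln initial weight)/5. With one nymph per plant, each value is an independent replicate. I'll run a one-way analysis of variance, then estimate each virus against mock and the two viruses against each other, with confidence intervals.

If the penalty disappears with the deletion, I'll write that the deleted region is needed for it. If it persists, I'll write that the gene is not required for reduced growth. The figure can show individual rates and group means.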